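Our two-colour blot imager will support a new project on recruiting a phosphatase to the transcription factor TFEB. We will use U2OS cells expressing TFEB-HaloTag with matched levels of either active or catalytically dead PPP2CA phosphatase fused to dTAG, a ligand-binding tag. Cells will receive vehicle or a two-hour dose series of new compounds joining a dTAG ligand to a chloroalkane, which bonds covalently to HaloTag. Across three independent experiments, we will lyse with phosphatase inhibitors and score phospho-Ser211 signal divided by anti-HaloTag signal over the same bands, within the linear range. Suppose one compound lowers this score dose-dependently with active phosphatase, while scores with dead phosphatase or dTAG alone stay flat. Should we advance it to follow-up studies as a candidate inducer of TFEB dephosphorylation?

The score is a ratio, so it can fall because phospho-Ser211 signal drops or because anti-HaloTag signal rises. Could the compound move the denominator by itself? Treated cells carry a covalent adduct on HaloTag that vehicle cells lack, and it survives denaturation, so it could alter antibody binding. But the same adduct forms in the dead-phosphatase and dTAG-only cells at the same doses. Their scores would move too, and they stay flat.

What about the compound inhibiting mTORC1, the kinase for Ser211, or stressing lysosomes? Either would lower phosphorylation without any recruitment, but should also do so in the control cells. Likewise, if merely tethering a bulky protein to TFEB blocked the kinase, the dead fusion, expressed at a matched level, should reproduce the effect.

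Could the measurement mislead me? Dephosphorylated TFEB migrates faster, and its abundance might change with treatment. However, both colours are read over the same bands within the linear range, so loading and abundance largely divide out. Might the tethered enzyme keep working after lysis, which only the active version could do? That is possible in principle, but the lysis buffer contains phosphatase inhibitors, and I have no reason to think they would fail.

Does extra active PPP2CA change the cells before treatment? It could lower baseline phosphorylation, yet each dose series is compared with its own vehicle, and a constant offset cannot create a dose response. What remains is a decrease that needs both the compound and a working phosphatase, assessed across three independent experiments. That does not establish every step of the mechanism, or show that TFEB then enters the nucleus, but nominating a candidate requires neither claim.

Yes, I would advance the compound as planned. The controls already address the plausible alternative explanations, and I am fairly confident that this pattern justifies calling it a candidate inducer of TFEB dephosphorylation.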